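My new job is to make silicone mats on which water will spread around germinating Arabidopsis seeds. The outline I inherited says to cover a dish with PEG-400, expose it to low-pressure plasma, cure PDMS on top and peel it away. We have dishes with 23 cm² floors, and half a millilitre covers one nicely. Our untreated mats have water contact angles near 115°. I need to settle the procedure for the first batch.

I must thin the PEG to 20–30 μm before treating it. I will activate and weigh each empty dish, flood it, then drain it under vacuum, mouth down at 35°, for about 60 minutes. Reweighing should show 51–78 mg of liquid, and heavier dishes will drain longer.

Mere coverage is insufficient, because half a millilitre makes a layer over 200 μm deep. The plasma creates a buckled skin that probably needs to touch bottom to carry PDMS. Above about 50 μm, I should expect mats as water-repellent as our untreated ones.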